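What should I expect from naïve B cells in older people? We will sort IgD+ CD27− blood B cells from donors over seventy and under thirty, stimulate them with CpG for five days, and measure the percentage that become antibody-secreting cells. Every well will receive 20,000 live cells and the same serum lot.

Lower B cell counts in older donors won't skew the input, because you plate equal numbers. Equal numbers need not mean equal mixtures, though. A selection rule can let in different amounts of a second population from different sources, and a responsive minority can dominate an assay. Memory cells respond to CpG more readily than naïve cells, so expect an inflated result in whichever age group carries more into the gate, if either does.

For age, that is a suspicion, and purity reports conflict anyway. Computational gating of sequencing-based protein data can leave roughly 30% memory cells, varying with disease, yet real fluorescence sorts seem far cleaner. Nobody knows why.

Find out by sequencing receptors from an unstimulated aliquot of every sort, because a second pass with the same antibodies cannot establish identity. Look for essentially unmutated IgM/IgD sequences, and compare the heavily mutated share between ages. Only if you find memory cells should you try additional CD20, CD21 and CD24 gates. These sacrifice yield, are untested on a sorter and may leave the imbalance intact, so repeat the comparison afterwards.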